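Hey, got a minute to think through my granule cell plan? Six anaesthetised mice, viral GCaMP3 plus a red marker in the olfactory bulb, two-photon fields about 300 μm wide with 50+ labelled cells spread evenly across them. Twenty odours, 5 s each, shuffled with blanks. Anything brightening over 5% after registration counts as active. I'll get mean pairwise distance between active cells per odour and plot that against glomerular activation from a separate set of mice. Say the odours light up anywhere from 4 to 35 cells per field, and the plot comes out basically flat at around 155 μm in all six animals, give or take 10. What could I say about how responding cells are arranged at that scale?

You could say that responding granule cells are spread across the field, with no evident clustering at this scale, and that stronger glomerular input doesn't measurably widen their spread. Two random points in a 300 μm square are on average about 0.52 times the side length apart, or 156 μm, which is almost exactly your value.

I did wonder whether odours activating only four cells would give artificially short distances, but they won't. Every randomly chosen pair has the same expected separation, however many cells you draw, so small samples make the mean noisier without pulling it down. If sparse responses were confined to a 100 μm patch, you would get roughly 50 μm, and a flat line at 155 ± 10 in six mice is nowhere near that.

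Since labelling is even, the natural reading is that odours recruit fewer or more cells from a spatially distributed population throughout these 300 μm fields. Drawing the expected distance from random subsets of your labelled cells on the plot would show that nicely.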